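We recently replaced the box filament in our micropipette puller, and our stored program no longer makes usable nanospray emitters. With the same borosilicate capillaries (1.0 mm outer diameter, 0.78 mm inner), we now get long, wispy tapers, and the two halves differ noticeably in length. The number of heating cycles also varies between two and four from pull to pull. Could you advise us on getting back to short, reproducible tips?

The new filament is most likely running too hot at your stored setting, and the unequal halves suggest that it is also misaligned. Heat values rarely transfer between filaments.

Assuming a Sutter-style puller, start with alignment. With the filament cold, check that the box is square, its clamps are tight and the capillary passes through its centre. The air jet should sit 2 to 3 mm directly below it. Nudge the filament left or right between pulls until the halves match.

Run a ramp test with your glass before those pulls, and again once aligned. Avoid the old heat setting, which could burn out the filament. As a starting point, use one looping line with heat at the ramp value, pull 0, velocity 20 to 30, time 250 and pressure 500.

A varying cycle count often means that the velocity is borderline. Change it by two or three units at a time, find the range that gives three or four cycles consistently, and use its midpoint. Lower velocity gives more cycles and shorter tapers. Confirm with ten pulls, a microscope check and a test spray.

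If the count still wanders, replace spent desiccant, check for air leaks and let the jaws cool between pulls. Should tapers remain long, check the filament's width against the old one, since a wider box softens more glass.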